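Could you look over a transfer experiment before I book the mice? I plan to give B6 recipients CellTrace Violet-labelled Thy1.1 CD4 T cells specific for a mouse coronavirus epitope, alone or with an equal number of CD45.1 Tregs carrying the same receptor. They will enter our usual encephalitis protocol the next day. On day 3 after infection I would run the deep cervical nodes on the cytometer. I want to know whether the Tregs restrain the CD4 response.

Book enough mice to harvest both groups on days 3, 4 and 5, and take spleen and brain along with the nodes. Your present plan would make the Tregs look stimulatory. On day 3 they increase both responder numbers and dye dilution in the draining node, even as they lower numbers elsewhere.

At each harvest, gate on live CD4+ Thy1.1+ cells and exclude the CD45.1 Tregs. Use counting beads to get responders per organ, and record violet profiles for node and spleen. The brain will yield few responders until day 5. The dye resolves only about nine divisions, and you should skip the expansion index wherever undivided or divided cells are scarce.

Compare the groups within each day. With Tregs, expect node counts to be higher on day 3, lower on day 4 and higher again on day 5, with division inhibited on the last two days. Spleen and brain counts stay lower throughout.

Plot the three organs side by side, and report suppression if reduced division on the later days accompanies that sustained deficit outside the node.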